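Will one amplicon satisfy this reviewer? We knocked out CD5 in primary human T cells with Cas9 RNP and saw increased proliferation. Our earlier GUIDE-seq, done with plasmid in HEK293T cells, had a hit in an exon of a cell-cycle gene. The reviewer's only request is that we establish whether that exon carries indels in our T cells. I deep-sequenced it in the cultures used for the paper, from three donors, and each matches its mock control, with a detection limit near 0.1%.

Yes, send the data you have.

Cell-line hits become a problem when people use them as the complete list of places a guide might cut in primary cells. Tag capture misses some breaks, and the order of susceptible sites can change between systems. A claim of overall specificity would therefore require sequencing computationally predicted sites as well as experimental hits in the T cells.

Your reviewer, though, has named the locus. The completeness of the HEK293T list has no bearing on whether that exon contains indels. You measured it directly, in the relevant cultures, with proper controls, and dozens of extra amplicons would leave that answer unchanged.

Show edited and mock indel frequencies side by side for each donor, with read depths and the detection limit. Confirm that the amplicon spans the expected cut position, and include CD5 editing from the same samples to show that the RNP worked. Then write: "No indels were detected above background at this site in RNP-edited T cells, with a detection limit of approximately 0.1%."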